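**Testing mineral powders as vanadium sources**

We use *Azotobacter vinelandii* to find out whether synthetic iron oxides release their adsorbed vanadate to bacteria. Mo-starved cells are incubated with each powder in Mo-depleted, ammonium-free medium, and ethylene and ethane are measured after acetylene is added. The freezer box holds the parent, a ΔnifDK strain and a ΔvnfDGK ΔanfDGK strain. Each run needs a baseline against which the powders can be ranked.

1. Use the parent without added vanadium as the biological baseline, and cell-free powder suspensions as gas blanks. Never subtract the Δvnf Δanf signal. Given vanadate, that strain can make as much ethylene as the parent, so a good vanadium source could score zero.
2. Calibrate for full activity in every strain. Expected ppm is about 25 × rate × OD600 × culture mL × minutes / headspace mL. Start with a rate of 1.6 nmol/min/mL at OD600 1.
3. Pilot each powder beside 1 µM dissolved vanadate. Evidence for the mutant's behaviour is limited and does not cover minerals.
4. Do not assign ethane to Vnf proteins. The parent and double mutant can both give about 0.6% of their ethylene output as ethane. The mutant builds up NifDK, which may take up the vanadium cofactor.
5. Measure Mo by ICP-MS in cells separated from the powder, since minerals can introduce it. Each pmol supports about 0.2 nmol ethylene/min.
6. Before discarding an active mutant as contaminated, check its deletions by PCR and blot for NifDK, VnfK and VnfG. Activity alone does not indicate a mixed stock.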